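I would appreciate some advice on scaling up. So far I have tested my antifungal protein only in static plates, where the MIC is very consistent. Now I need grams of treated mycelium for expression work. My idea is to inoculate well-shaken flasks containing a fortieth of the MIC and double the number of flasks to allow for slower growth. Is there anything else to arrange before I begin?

Doubling the flasks will not help if nothing grows. In shaken cultures, even MIC/60 from inoculation can block growth, and half as much can leave only a few percent, despite richer medium and heavier seeding. That is documented for just one pairing, so check yours.

Under your final flask conditions, halve the dose stepwise from MIC/16 to around MIC/1,000, include a control, and weigh the harvests. Scale up only after finding repeatable partial growth. If you want the immediate response instead, treat pregrown mycelium for one to three hours.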